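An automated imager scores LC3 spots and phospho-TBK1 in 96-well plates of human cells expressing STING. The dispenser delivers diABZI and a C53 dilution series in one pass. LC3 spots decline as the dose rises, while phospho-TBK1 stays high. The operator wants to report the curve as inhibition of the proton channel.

Single-pass dispensing is customary, but it can strand STING in pre-Golgi puncta that still activate TBK1. The curve may therefore reflect blocked transport.

Split the dispense. Run an agonist-only time course, find when the fraction of STING overlapping GM130 peaks before LC3 spots emerge, and deliver C53 then (around 60 minutes for 1 µM diABZI in U2OS). Read two hours after stimulation. Trapping is not reported consistently across labs, so image both schedules confocally, and accept the delayed curve only if STING passes through the Golgi.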